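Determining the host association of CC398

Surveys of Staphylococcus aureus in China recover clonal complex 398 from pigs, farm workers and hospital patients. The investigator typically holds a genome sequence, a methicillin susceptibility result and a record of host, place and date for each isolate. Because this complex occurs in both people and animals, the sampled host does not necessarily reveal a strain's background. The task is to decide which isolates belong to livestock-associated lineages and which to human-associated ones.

Most investigators begin by reading three canonical SNPs, or by cutting a genome tree into a livestock group and a human remainder. Both approaches detect the livestock lineage prevalent in Europe and North America. Both misfile a separate Chinese animal-adapted clade, which includes pig MRSA and has the human alleles. Livestock association is then undercounted, and long-established animal strains can be mistaken for recent transfers from people.

A sound analysis starts with sampling. Combine international references with regional animal, farm worker and patient genomes, and infer a core-genome tree after masking recombination. The regional animal genomes matter most, because they reveal which branches belong to livestock. Do not restrict them to MRSA, as the regional clade is mainly methicillin-susceptible.

Next, locate the classic livestock clade with the SNPs. Display host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak across all clades, and assign isolates by supported membership.

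- Classic livestock isolates carry livestock alleles and usually tet(M).
- Regional livestock isolates carry human alleles, cluster with animal isolates and lack a complete immune evasion cluster. Supporting genes are tet(L), aac(6')-aph(2'') and erm(B), often on one island, and sometimes fexA. Their SCCmec may partly resemble type IX.
- Human-associated isolates carry human alleles, cluster with isolates from people and generally keep their immune evasion genes. Chinese hospital MRSA in this group typically have a truncated type V SCCmec.
- All other placements remain unresolved.

Finally, derive local markers from contemporaneous farm and hospital collections. Accept genes present in at least 70% of both isolates and sequence types from one setting and under 30% of both from the other. Counting sequence types limits the influence of one abundant clone. Confirm that hosts and gene content agree, and never let a single gene decide.

The relative frequency of the two livestock lineages is uncertain because sampling is sparse. It should be established afresh for each region and period.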